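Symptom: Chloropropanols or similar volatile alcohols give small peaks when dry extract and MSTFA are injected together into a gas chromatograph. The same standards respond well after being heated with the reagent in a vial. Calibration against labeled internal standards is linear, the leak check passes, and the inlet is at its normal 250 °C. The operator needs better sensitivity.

Remedy: Turn the inlet down to about 100 °C. MSTFA boils near 130 °C, and a hotter liner probably loses it before silylation is complete. Much colder settings impair reaction and transfer. Expect only a third to a half of the vial-derivatized response. For more, use a programmable inlet running from 60 to 250 °C at 2 °C/s, with the split closed for 120 seconds. This does not work equally well in all laboratories, so confirm it with replicate injections at temperatures bracketing 100 °C. Judge absolute areas, because internal standard ratios hide the loss.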